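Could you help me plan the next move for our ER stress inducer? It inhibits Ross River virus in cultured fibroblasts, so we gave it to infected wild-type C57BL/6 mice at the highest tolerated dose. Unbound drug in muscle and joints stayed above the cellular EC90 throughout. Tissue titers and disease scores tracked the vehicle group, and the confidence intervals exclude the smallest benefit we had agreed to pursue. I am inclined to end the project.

I would end it too. A host-directed antiviral can fail misleadingly in animals without interferon receptors, because it may need that pathway whatever its known mechanism. That situation calls for comparing its activity in primary cells from the deficient strain and from normal mice. Your animals were wild-type, however, so interferon signaling was available and there is no deficiency to investigate.

Take the result at face value. Document tissue exposure, report the treatment effects with their confidence intervals, and record a no-go for this regimen against Ross River virus.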